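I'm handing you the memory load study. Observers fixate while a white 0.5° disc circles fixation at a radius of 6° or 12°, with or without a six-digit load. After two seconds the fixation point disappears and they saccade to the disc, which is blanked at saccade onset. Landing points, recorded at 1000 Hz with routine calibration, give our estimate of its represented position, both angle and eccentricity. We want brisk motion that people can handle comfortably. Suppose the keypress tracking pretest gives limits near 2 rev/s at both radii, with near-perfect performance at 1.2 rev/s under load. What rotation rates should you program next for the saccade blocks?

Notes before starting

The pretest makes 1.2 rev/s tempting, but I need to work out what a landing point would mean at that rate. A correct keypress only requires keeping hold of the disc. My measure also requires the saccadic system to sample its position, allow for motion during the delay, and deliver the eye there. That allowance can fall short long before tracking fails.

At 1.2 rev/s the disc travels about 45°/s on the inner circle and 90°/s on the outer. Between the last useful visual update and landing, roughly 120 ms passes, which is about 50° of rotation. Compensation for target velocity tends to weaken at such speeds, and extrapolating along the tangent could put the eye a third too far out. Observers might instead pick a favourite spot and wait for the disc to come round. Landings would then reflect timing strategy, which digit load could alter without touching represented position. Equal keypress limits at the two radii offer no reassurance, since the eye faces double the linear speed at 12°.

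Could visual averaging shrink the circle? Averaging over 100 ms pulls position inward by only about 2% even at 1.2 rev/s, so that won't decide it. Ordinary saccadic undershoot is larger, but should mostly cancel between load conditions at each radius. The tracker's sampling is ample, and blanking prevents visual correction, though it cannot repair a badly aimed saccade.

So interception sets my ceiling. At 0.4 rev/s the speeds are about 15 and 30°/s, rotation during the delay is around 17°, and the tangent error drops to about 4%. That still looks brisk. Adding 0.2 rev/s lets me match linear speed across radii at 15°/s.

I'll program 0.2 and 0.4 rev/s at both radii, with random starting phase. I'm fairly confident in that range, though unsure exactly where interception deteriorates. In the first few observers I'll check that landing angle follows disc angle around the whole circle under load, without clustering.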